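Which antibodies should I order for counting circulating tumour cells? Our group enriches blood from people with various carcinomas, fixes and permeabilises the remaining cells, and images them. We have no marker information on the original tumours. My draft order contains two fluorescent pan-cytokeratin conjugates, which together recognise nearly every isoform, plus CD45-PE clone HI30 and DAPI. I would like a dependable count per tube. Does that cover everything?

Order unlabelled cytokeratin antibodies instead. Recognising every isoform does not make a scarce protein bright, and direct cocktails can overlook roughly nine tenths of weakly expressing cells. Incubate with the mouse IgG1 clones CK3-6H5, AE1 and AE3 for 30 minutes, starting at 5 µg/mL. Wash three times, then apply Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes and wash again. Each primary collects several fluorescent secondaries. Also replace HI30 with the IgG2a clone 5B1, added alongside the secondary. HI30 is IgG1, so the secondary would turn your leukocytes green.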